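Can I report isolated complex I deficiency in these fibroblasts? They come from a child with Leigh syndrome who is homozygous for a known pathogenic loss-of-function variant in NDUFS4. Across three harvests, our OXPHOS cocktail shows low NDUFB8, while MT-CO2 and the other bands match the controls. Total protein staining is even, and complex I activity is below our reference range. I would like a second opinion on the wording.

Start with what the affected gene does. NDUFS4 encodes a structural subunit of complex I and is not part of the mitochondrial translation machinery. Low NDUFB8 with the other bands preserved is the expected result, and you can read your cocktail in the usual way.

A normal MT-CO2 band needs more suspicion when a mitoribosomal defect is known or suspected. Such defects threaten several complexes at once, and MT-CO2 can stay normal while COX4 and complex IV activity fall. In those cells, you would check both before describing complex IV as spared. Your patient has an established cause within complex I itself, and the enzyme result agrees, so that concern gives you no reason to add a COX4 blot or proteomics.

Quantify the bands against total protein, compare them with the control range, and go ahead with the report. You could write, "Fibroblasts show reduced NDUFB8 and complex I activity, with preserved marker subunits for complexes II to V, consistent with isolated complex I deficiency due to NDUFS4 loss."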